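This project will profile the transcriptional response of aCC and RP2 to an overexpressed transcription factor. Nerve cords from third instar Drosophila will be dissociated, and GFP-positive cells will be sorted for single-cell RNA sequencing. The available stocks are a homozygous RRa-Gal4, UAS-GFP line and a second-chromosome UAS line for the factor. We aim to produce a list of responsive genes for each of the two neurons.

All donor larvae, including controls, will carry two copies of the driver-GFP chromosome (D). We will build UAS/UAS; D/D and cross it to D/D. An ordinary outcross leaves one copy, which at this age labels essentially only aCC of the pair, so the sorter would discard most RP2 cells. Because findings vary among laboratories, we will first image intact cords of the final genotypes for RP2 posterior to aCC, and check for GFP on muscles 2, 9 and 10. Sorting will begin once RP2 labeling is confirmed.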